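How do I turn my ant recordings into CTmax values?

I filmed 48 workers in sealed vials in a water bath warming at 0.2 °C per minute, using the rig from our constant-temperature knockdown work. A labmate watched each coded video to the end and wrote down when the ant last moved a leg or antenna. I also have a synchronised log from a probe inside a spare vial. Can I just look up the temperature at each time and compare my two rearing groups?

Yes, you can. For each ant, find the probe temperature at the recorded time, interpolating between readings if necessary. That is its critical thermal maximum under your definition. Report the mean and spread for each rearing group and the difference with a confidence interval, accounting for colony and bath run if you had several.

Reusing a knockdown rig calls for more care when software picks the last movement using a noise threshold carried over from constant-temperature recordings. Bubbles, debris or flicker in the warming bath may then count as activity after the animal is in coma. That can push CTmax upward, even with software that scores static knockdown too early.

Your times, however, came from a person watching legs and antennae. No activity threshold was involved, and a bubble drifting past would not be written down as a moving leg. You therefore have no reason to run a noise calibration or adjust the temperatures downward. State the ramp rate, starting temperature and endpoint definition in your methods, and carry on with the comparison.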